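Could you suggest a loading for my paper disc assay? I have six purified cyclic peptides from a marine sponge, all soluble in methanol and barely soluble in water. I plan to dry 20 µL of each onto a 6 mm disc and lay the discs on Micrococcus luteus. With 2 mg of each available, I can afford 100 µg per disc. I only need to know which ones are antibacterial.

Give each peptide five discs, carrying 0.05, 0.5, 5, 50 and 100 µg, always in 20 µL, and include a methanol control. You might expect poor solubility just to level the response off, but a hydrophobic peptide's zone can peak at a small loading and vanish at ten times that amount. A blank 100 µg disc therefore cannot establish inactivity. Add twofold steps above and below the best loading, then report the lowest active, best and highest active amounts. Evidence for this behavior is thin and comes from wells, so let your series show whether discs share it.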